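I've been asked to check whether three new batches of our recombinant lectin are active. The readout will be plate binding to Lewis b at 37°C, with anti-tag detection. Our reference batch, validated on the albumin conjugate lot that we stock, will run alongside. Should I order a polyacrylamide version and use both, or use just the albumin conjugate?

Relying on one artificial form of a ligand makes me pause. Binding can depend on how the surroundings hold a partner, and a glycan that works on one carrier can look negative on another, possibly because the protein can't get at it. In a specificity screen, that would cost me a real ligand.

But that error needs a presentation that the protein can't use, and this very pairing is already validated. If the reference binds and a new batch doesn't, I can't blame the carrier, because both face the same coating. A second conjugate would add nothing to that decision.

I'll use albumin alone, coated at about 10 µg/ml. I'll titrate all four batches on one plate at 37°C, subtract the glycan-free albumin signal, and compare each curve with the reference.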